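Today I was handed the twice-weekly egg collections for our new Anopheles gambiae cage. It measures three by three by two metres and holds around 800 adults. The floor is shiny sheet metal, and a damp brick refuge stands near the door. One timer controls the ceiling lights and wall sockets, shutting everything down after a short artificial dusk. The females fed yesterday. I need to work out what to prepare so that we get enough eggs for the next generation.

Above all, I need a dim lamp shining on the egg dish right through the night. Since the wall sockets go off with the timer, I must find a permanent supply or a battery that lasts until morning.

My instinct was to leave night-laying mosquitoes in darkness. Over this much bare metal, though, they would be liable to lay on the floor, possibly mistaking it for water, and I might blame the feed. Our artificial dusk will not help, because it lights everything alike and then ends.

Tomorrow afternoon I will cover a wet sponge with filter paper in a 16 cm dish and stand it by the refuge. I will narrow a cool beam onto it and turn it down until the paper is only just picked out. Next morning I will retrieve the dish, switch off the lamp and inspect the metal.

The explanation is untested and the ideal brightness unknown. I will vary the setting between collections, include darkness, and settle on the least light that leaves few eggs on the floor.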